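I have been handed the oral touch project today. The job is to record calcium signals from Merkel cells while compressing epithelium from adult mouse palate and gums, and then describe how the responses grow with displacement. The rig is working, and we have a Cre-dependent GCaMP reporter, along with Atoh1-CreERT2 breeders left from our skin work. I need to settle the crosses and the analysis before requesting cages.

Ordinarily I would use the Atoh1 line and measure whatever glows, but in adult oral epithelium that could be mostly non-Merkel cells. They respond to compression too, so I could collect convincing traces from the wrong population.

I will request VGLUT3-Cre instead. For each region, I will stain for GFP and keratin 8, then calculate double-positive cells over GFP-positive cells. I will trace cells individually, keeping only clustered ones in gums. Evidence against the Atoh1 line is sparse, so ours remains an option if nearly all its label carries keratin 8.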